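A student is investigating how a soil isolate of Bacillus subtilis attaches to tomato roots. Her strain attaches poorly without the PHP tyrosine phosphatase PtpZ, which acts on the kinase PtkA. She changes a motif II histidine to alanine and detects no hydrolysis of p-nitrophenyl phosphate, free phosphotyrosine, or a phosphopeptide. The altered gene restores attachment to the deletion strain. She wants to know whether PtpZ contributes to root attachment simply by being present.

Test the mutant on phosphorylated PtkA before interpreting the rescue.

**Question 1. Why are three negative assays insufficient?**

All three use artificial substrates. A PHP enzyme missing a metal-binding histidine can fail on each yet match wild type on its kinase in an endpoint assay. Protein contacts might compensate for the damaged site, or a slow enzyme might have time to finish. Her rescue therefore shows only that attachment does not need this histidine. Evidence for such mismatches is narrow, and their frequency is unknown, so she must check her own enzyme.

**Question 2. How should she establish inactivity?**

She should make several mutants, including an alanine replacement of the motif III catalytic arginine, the preferred candidate. She then needs autophosphorylated kinase, which she can try purifying from Escherichia coli, confirming its phosphorylation by blot.

A starting reaction contains 5 µg each of kinase and phosphatase in 50 µl at pH 8 with 1 mM manganese chloride, held at 37°C for two hours. She should optimize pH and metal with wild type, which may barely work at pH 7, and include wild-type, no-enzyme, and EDTA controls. After immunoblotting, she calculates:

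Fraction remaining = (phosphotyrosine/total PtkA with enzyme) ÷ (phosphotyrosine/total PtkA without enzyme).

Only a mutant that stays near one after long incubation counts as inactive. Comparing rates requires shorter reactions with less enzyme.

**Question 3. What would then settle the attachment question?**

She should complement the deletion with wild type and a validated mutant, checking abundance, folding, and cellular PtkA phosphorylation. If a stable, folded mutant fails to restore attachment, catalysis is probably required. If attachment returns while PtkA stays hyperphosphorylated, a noncatalytic role is supported. Should the substrate relevant to attachment be uncertain, she should compare several independent active-site mutants and keep her conclusion provisional.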